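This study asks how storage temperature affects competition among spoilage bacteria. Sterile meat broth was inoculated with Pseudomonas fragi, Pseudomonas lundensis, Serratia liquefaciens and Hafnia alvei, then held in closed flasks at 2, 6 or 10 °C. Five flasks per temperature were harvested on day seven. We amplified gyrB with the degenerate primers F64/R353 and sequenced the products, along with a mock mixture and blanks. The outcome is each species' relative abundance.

Abundances will be calculated from gyrB reads alone. With these primers, a different approach is needed when a community contains Firmicutes such as Carnobacterium or Leuconostoc, whose reads come mostly from the paralogue parE and must be summed across both genes. All four organisms in our broth are Proteobacteria, which yield only gyrB, so there is nothing to pool.

We will trim reference gyrB sequences for the four species to the amplicon and choose assignment cutoffs from the distances within and between them, paying particular attention to the two pseudomonads. After quality filtering, denoising and chimera removal, each species' abundance will be its gyrB reads divided by all gyrB reads from that flask.

Blanks and unassigned sequences will be inspected for contamination. The mock mixture will show whether extraction or amplification favours any member. We will compare composition across temperatures with the flask as the unit of replication, and report the proportions as semiquantitative. Any claim about absolute growth will also require a measurement of total bacterial load.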